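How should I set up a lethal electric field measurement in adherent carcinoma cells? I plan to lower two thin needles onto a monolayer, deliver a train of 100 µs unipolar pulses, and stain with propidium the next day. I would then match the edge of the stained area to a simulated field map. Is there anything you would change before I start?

**Best answer:** Change the cathode and the timing. Lethal trains of such pulses make a thin cathode bubble, adding gas your simulation omits. Pair a 1.2-mm cathode with a 0.5-mm anode, centers 2.2 mm apart, and simulate that geometry.

Lesions peak at 2–4 hours, then shrink or hold steady, so waiting overnight can inflate your threshold. Survivors may replace detached cells, or stained cells may reseal, which would make early thresholds too low. Results differ between labs, so watch for gas and compare early and next-day wells. Make 2–4 hours your default.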